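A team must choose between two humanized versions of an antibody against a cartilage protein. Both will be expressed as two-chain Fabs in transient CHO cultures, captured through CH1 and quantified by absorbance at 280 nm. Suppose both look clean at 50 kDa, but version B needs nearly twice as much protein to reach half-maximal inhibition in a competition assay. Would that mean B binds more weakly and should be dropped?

Most people would divide the two midpoints and read the ratio as an affinity difference. That assumes all the measured protein is Fab.

Certain humanized heavy chains, however, are secreted by transient CHO cultures as disulfide-linked homodimers despite the light chain. An Fd (VH-CH1) dimer survives CH1 capture, runs near 50 kDa and absorbs at 280 nm. Its formation depends on sequence, so the versions could differ.

Let C be total protein concentration and f the fraction that is Fab. Then:

Fab concentration ≈ f × C

If the dimer does not compete, it follows that:

Apparent midpoint ≈ true midpoint / f

With f a little above one half, an equally good binder would look nearly twofold weaker.

Analyze both samples by non-reduced intact LC-MS against their calculated Fd–light and Fd–Fd masses. Peak heights will not supply an exact f for correction. If Fd–Fd appears, try a fivefold molar excess of light-chain DNA, then repeat the measurement to see whether it helped. Rank the versions using preparations that show only Fd–light.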